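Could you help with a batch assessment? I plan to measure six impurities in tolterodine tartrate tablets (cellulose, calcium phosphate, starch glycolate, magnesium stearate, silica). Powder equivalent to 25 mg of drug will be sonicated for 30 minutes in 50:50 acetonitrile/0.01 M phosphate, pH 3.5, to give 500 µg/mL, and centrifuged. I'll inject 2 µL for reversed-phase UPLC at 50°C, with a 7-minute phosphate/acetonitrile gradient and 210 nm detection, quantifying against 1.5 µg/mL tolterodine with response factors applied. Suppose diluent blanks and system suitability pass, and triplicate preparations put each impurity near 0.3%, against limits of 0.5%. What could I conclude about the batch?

At 210 nm the detector responds to almost anything with a modest chromophore, so I first ask what else from these tablets could reach it. A 0.3% impurity corresponds to 1.5 µg/mL, and a diluent blank says nothing about excipients. But cellulose, starch glycolate and silica are essentially insoluble and will be spun down. Any dissolved calcium phosphate is unretained and nearly transparent, and stearate is poorly soluble, weakly absorbing and strongly retained. Tartrate should elute near the solvent front. None is a good candidate for mimicking six retained aromatic compounds.

If the impurities were absent, I would expect a largely flat baseline at their retention times, perhaps with a trace extractable. Even a co-eluting extractable would normally add area, making the true impurity level lower than reported. To hide a failure, interference would have to remove about 40% of a peak's measured area, which would take a conspicuously distorted baseline. A placebo extract would document specificity, but I don't expect it to alter the decision.

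Could poor extraction make the results low? Amines can adsorb to starch glycolate or silica, and an external standard wouldn't correct for that. Again, though, recovery would have to fall to about 60% for a true 0.5% to read as 0.3%. Thirty minutes of sonication in half acetonitrile with acidic buffer should dissolve these compounds and suppress that binding, so such a loss is unlikely. The standard also sits at the same concentration as the measured peaks, and response factors are applied, so there is little calibration extrapolation.

I would conclude that the batch meets the 0.5% limit for each of the six impurities, at about 0.3% each, with a reasonable margin. They sum to about 1.8%, which should be compared separately with any total-impurities limit in the specification.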